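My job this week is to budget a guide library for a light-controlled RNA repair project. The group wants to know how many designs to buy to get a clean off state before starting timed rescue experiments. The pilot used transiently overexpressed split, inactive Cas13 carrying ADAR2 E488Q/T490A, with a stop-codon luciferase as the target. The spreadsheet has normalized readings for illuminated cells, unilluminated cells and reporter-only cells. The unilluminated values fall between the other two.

A quick budget would assume that some guide can deliver the off state, and we might buy a whole library without finding one. Overexpressed hyperactive ADAR2 can repair this kind of reporter with no guide present, so guides may control only a sliver of the background.

I will fund one diagnostic plate first. At matched deaminase expression, it will hold reporter alone (R), reporter with the deaminase-bearing half (A), those two with the guide (G), and the whole editor in darkness (D) and light (L). The fraction (A−R)/(D−R) approximates the leak that no guide purchase can fix. G−A estimates what guide redesign could remove, and D−G estimates reassembly.

If that fraction is large, the first money goes to wild-type and other deaminase variants, since E488Q/T490A tends to buy its strong induction with extra leak. I will select on L/D, provided editing is sufficient for rescue. The library comes afterward and will include long spacers. Endogenous targets may behave differently, so I will also budget for sequencing the real transcript.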